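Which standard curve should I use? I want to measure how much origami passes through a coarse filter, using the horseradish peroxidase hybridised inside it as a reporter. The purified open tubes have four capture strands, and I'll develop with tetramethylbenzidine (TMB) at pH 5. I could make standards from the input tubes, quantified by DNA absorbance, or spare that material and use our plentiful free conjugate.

Best answer: A standard works only if it gives the same signal per mole as the unknown. That becomes doubtful when the reporter is loose in one and packaged in the other, because packages can lack a reporter and may affect its access to substrate. If your tubes are less active, a conjugate curve will undercount them, and you'll blame the filter for material that actually passed through.

The error can be large. Four-strand tubes can be roughly fivefold less active than conjugate with o-phenylenediamine and further behind with TMB, at pH 5 and unknown occupancy. Elsewhere, well-loaded closed cages can achieve 9–10 times free turnover with ABTS at pH 7.5. Nobody has tested why labs' outcomes diverge, so don't borrow a correction factor.

Use the input tubes. Before deciding how much to filter, check their activity at about 0.1–40 times a readable conjugate concentration, keeping buffer, salts and TMB solvent identical. Include tubes without capture strands, loaded and purified alike, since a trace of loose enzyme can dominate. Then choose an input that puts the filtrate within the tube curve's linear range.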